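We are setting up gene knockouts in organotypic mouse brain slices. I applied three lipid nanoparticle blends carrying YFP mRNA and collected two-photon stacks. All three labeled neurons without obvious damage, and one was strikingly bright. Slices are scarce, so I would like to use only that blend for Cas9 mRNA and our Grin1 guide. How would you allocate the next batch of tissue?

I would divide it among all three blends. Strong YFP shows that a short RNA gets through, but your knockout depends on a far longer RNA and its guide functioning together. A faint blend can overtake a brilliant one once the payload changes, and the evidence is too sparse to say whether yours will. Give at least three slices per blend the same dose of Cas9 mRNA and Grin1 guide. After about two weeks, sequence the target from matched regions and check tissue health. Eliminate blends only after comparing their average indel fractions.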